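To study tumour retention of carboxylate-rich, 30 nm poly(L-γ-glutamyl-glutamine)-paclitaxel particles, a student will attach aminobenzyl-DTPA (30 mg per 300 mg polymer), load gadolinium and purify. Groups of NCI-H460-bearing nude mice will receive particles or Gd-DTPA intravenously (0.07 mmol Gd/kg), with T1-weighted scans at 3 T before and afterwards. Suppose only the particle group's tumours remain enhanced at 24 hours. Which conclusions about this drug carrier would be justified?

What the scanner sees is faster relaxation of water protons near gadolinium, so I need to ask how well that gadolinium stands in for the carrier.

My first concern is that the label could change where the particles go. The feed is a tenth of the polymer's mass, which I estimate at roughly one chelate per ten or more repeat units, even with complete coupling. That adds a hydrophilic, anionic group to a polymer already covered in carboxylates, while paclitaxel still drives assembly. To create tumour retention where there was none, labelling would have to alter size, charge or circulation substantially. A modest shift is much likelier, and comparing size and zeta potential before and after would reveal a gross change.

Next I ask what I would see if the particles weren't retained at all. Blood-pool signal could linger, but blood occupies only a few percent of a tumour, so clear enhancement would require high circulating levels a day later. Large vessels in the same images would show that. Released gadolinium is another candidate, but the purified DTPA chelate should mostly hold over 24 hours, and detached intact chelate would wash out like the control. Neither seems likely to dominate.

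I also remember that polymer-bound gadolinium usually relaxes water more efficiently, so equal doses don't give equal brightness. That could exaggerate the difference severalfold, but Gd-DTPA clears so rapidly that almost none should remain by 24 hours anyway.

I would conclude that the labelled carrier reaches these H460 tumours and persists longer than small-molecule Gd-DTPA, and that the unlabelled carrier probably behaves similarly. This is consistent with passive permeability and retention. The images would not establish cellular uptake, active targeting, intact particles, paclitaxel release or efficacy, and quantifying accumulation would need tissue gadolinium measurements.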